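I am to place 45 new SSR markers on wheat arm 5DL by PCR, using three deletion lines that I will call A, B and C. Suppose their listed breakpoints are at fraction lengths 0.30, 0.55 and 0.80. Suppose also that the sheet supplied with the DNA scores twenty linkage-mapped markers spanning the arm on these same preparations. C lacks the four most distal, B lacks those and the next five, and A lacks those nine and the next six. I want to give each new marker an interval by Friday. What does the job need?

My instinct is to read a band as meaning that the marker lies on the centromere side of that line's break. When does that let me down? It fails when a line's real losses disagree with its cytology. On 1AL, line 1AL6 (4511-18) is listed at 0.56, yet it keeps some markers from the distal bin that 1AL3, at 0.61, has lost. A band in 1AL6 doesn't prove a proximal position, and binning on that arm should rest on 1AL1 and 1AL3.

Being on another arm wouldn't protect me by itself. I need evidence that losses in my own lines nest in breakpoint order, and the sheet gives me exactly that. Everything missing from C is missing from B, and everything missing from B is missing from A. The losses grow inward from the tip in linkage order, the markers cover the arm, and the DNA is the DNA I will be using. There is nothing to gain by repeating that work.

So the job goes like this.

1. I will run each new marker on A, B and C, alongside euploid wheat, a line lacking 5DL and a water blank.
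2. I will amplify a control locus from another chromosome in every DNA sample, so that a poor template can't pass for a deletion.
3. I will keep only markers that give a clear band in the euploid and lose it in the line lacking 5DL.
4. A marker present in all three lines goes between the centromere and 0.30. One present in B and C only goes in 0.30–0.55, and one present in C only goes in 0.55–0.80. One absent from all three goes in 0.80–1.00.
5. I will repeat any faint or contradictory reaction before entering it.

I'll score all three lines by the ordinary rule, with a band meaning proximal to the break, and set up the plates today.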